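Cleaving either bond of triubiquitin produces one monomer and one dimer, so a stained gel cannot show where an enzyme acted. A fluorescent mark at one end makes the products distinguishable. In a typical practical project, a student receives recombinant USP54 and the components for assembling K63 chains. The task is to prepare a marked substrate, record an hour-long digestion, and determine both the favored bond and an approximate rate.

For this enzyme, dye selection comes first. Although FlAsH labels a tetracysteine tag easily, it reduces USP54 activity, and the measured rate can therefore be misleadingly slow. No established factor corrects for this. Give the proximal ubiquitin a single C-terminal cysteine and modify it with TAMRA–maleimide. Next, digest marked and unmarked chains under the same conditions, using an enzyme concentration chosen with the unmarked ones, and compare their loss by Coomassie staining. Optimize only after they agree, because extra enzyme can make an impaired reaction appear healthy.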